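To list the proteins in a tissue's thin supporting sheets, people dissolve them with collagenase and trypsin, then run mass spectrometry. I'd have expected collagen IV to all but vanish. It stays prominent, probably thanks to end domains that collagenase can't cut.

To measure drugs in separate layers of rat eyes, people first firm them briefly in formalin. Again I'd have predicted heavy losses, but pigmented eyes can retain most of the drug, for no established reason. Both readouts are hardier than their treatment suggests.

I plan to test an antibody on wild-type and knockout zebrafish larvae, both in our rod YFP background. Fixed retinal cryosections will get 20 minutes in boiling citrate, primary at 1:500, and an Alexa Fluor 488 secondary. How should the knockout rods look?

Answering "dark" would be my third bet on processing wiping out a signal, when a resistant portion is enough to register. YFP is the collagen or drug this time, and boiling the supposed eraser. Knockout rods could stay green, making me condemn a specific antibody.

Rod YFP really can survive a boil that quenches GFP, and borohydride bleaching besides, as can DsRed. The cause is unknown and other labs' experience is mixed. So I'll first photograph unstained sections before and after boiling, at my working exposure, against a treated non-transgenic sibling. Unless the rods reach background, their green could be solely YFP, and I'll run the knockout comparison in far-red.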